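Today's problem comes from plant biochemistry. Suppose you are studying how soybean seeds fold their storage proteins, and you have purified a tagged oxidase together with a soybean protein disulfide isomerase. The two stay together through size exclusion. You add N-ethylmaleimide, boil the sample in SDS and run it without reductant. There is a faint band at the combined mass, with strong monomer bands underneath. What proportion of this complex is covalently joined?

That gel can only give you a minimum. Each isomerase active site has two cysteines. One bonds to the partner, and the other, the resolving cysteine, can undo that bond. In a folded complex, the resolving cysteine can apparently hide from N-ethylmaleimide, or NEM, and then attack as SDS unfolds the protein. You may lose most of the linkage. Extra NEM or extra time won't rescue it, so a plateau should not reassure you.

Start by measuring association. Run the size exclusion peak on a reducing gel and work out the molar ratio of the partners.

Next, give the complex 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Load an equal amount of reduced sample. The apparent linked fraction is 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). If this falls far below the associated fraction, suspect breakage.

Now comes the experiment that matters most. Change the resolving cysteine to alanine, purify that complex and process it beside the wild type. A large rise in linkage implicates that cysteine. Test each active site separately, and insist that the mutant complex migrates like the original, because the wrong mutation can trap a non-native species. If the oxidase now folds poorly, co-express another isomerase that doesn't co-purify.

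Then mutate the oxidase's suspected linking cysteine. If the protein stays stable but loses its partner, association probably depends on the disulfide.

Report the wild-type lower bound, the molar ratio and the mutant value together. The mutant may stabilize a fleeting bond, so it cannot tell you the exact native occupancy.

Without mutants, try acid quenching before denaturing alkylation, although that isn't established as quantitative. Remember, too, that burial is inferred and the evidence covers very few complexes. These controls are how you find out whether yours behaves this way.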